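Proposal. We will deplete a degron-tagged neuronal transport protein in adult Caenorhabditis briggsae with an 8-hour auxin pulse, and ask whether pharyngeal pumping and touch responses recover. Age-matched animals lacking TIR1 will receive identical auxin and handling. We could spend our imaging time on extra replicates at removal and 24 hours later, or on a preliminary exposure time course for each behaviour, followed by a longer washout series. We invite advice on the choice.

Review. Side effects of auxin itself are the obvious concern, but the treated controls lacking TIR1 cover them.

I am more concerned that a brief treatment is being judged through indirect outputs. These may respond long after the protein goes, while the shortage continues past washout. With kinesin-1 in C. elegans, adult swimming deteriorates after a 10-hour pulse even as crawling improves.

Whether this target and species behave similarly is unknown. If so, a behaviour could be normal at removal and poor next day, and extra replicates would not explain why.

I recommend the time course, since washout can only be interpreted against each behaviour's own delay. Sample adults over roughly 1 to 24 hours of continuous auxin, with staggered starts. Then measure protein and both behaviours at 0, 24 and 48 hours after removal. Wherever protein stays low for longer than a behaviour's delay, allow for decline during recovery.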